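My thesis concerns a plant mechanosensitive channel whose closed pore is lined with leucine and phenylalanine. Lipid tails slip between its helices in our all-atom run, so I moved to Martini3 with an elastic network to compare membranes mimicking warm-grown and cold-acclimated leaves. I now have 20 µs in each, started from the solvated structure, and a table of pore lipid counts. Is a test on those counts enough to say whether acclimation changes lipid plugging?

Not yet, because the answer may depend on water in the pore. Count the water beads there, multiply by four and compare with your all-atom run. If both stay hydrated, carry on with independent replicas. If the all-atom pore empties, yours may have stayed wet, which can suppress tail entry and produce a membrane effect that disappears without water.

In that case, simulate both leaf membranes with and without pore water. Clear the cavity for the dry pair and keep it clear with a sphere that repels only water: V = ½k(R − r)² inside radius R, where r is distance from the cavity centre. Choose R and k through short trials so the surroundings stay wet. Anchor the backbone at roughly 1 kJ/mol/nm² in both pairs, and gather tens of microseconds each over separate builds.

Present the acclimation effect for each pair, distinguishing tails from headgroups. A few headgroups amid water are no evidence of a plug. Experience here is limited to BK, and the dry runs cannot reveal how often your channel dries naturally.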